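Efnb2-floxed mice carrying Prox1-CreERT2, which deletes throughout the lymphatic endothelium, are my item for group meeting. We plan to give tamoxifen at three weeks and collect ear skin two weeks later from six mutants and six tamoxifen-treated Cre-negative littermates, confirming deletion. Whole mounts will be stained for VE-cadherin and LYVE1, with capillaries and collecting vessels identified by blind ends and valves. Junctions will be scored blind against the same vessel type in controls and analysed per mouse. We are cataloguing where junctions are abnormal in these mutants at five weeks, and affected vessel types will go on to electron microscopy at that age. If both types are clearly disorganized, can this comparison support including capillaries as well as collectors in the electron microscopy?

The comparison needs to establish which vessel types have abnormal junctions in these mutants at five weeks. The first risk is mistaking normal specialization for damage, since capillaries have discontinuous, button-like junctions while collectors have continuous zippers. Blind scoring against the same vessel type in littermates accounts for this difference and for normal maturation. Analysis per mouse prevents many junctions from one unusual ear from inflating the evidence.

Next comes vessel identity. Loss of ephrin-B2 could alter LYVE1 expression, making a diseased collector resemble a capillary. However, classification rests on anatomy. Valves may also regress, which could leave some collectors harder to identify, but this would not give them blind ends. Disorganization in blind-ended vessels would therefore still be evidence of capillary involvement.

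A subtler possibility is that capillary junctions change because defective collectors drain poorly. Prox1-CreERT2 deletes in both compartments, so the experiment cannot separate a local requirement for ephrin-B2 from a consequence of altered flow or pressure. That would matter for a claim about mechanism, but a secondarily disorganized junction still belongs in a catalogue of abnormalities. Similarly, Cre-negative littermates control for tamoxifen without isolating any effect of Cre itself, which limits causal attribution without changing where these animals have abnormal junctions.

Finally, the abnormality could be transient, or altered VE-cadherin staining could have no ultrastructural counterpart. Electron microscopy will be done at the same age, so persistence is not required, and whether the ultrastructure differs is exactly what it will examine.

None of these risks undermines the selection. If both vessel types are clearly disorganized relative to their controls, both capillaries and collectors should go forward to electron microscopy as planned.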